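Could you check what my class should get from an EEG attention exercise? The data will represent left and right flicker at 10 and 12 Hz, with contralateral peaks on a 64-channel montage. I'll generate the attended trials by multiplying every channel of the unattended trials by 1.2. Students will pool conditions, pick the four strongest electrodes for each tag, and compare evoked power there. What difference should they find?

Your students will be looking for a change at sites picked for their large response, so I checked whether the change could lie elsewhere. It can whenever conditions differ in spatial pattern. With real attention to lateralized flicker, the effect can be ipsilateral while the peak is contralateral, and one would use a cluster permutation test over every electrode to avoid missing it.

Your conditions, however, cannot differ in pattern, because one multiplier applies to all channels. The difference map is just a scaled copy of the response map, with its maximum at the same electrodes.

Power goes as amplitude squared, so they should find attended power 1.44 times the unattended value, a rise of 44%, for both tags. Have them use the four strongest electrodes as you intend.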